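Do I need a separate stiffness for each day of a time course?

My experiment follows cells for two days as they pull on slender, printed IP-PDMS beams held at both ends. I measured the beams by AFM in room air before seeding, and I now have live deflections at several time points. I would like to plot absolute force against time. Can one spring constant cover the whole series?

Probably, but it has to be one measured under liquid. The big change comes when you first flood the chip, which can drop the stiffness to around a sixth. Reaching 37°C and spending two days in medium make little further difference. Your present constant could give the right trend with every force six times too high.

Turn a chip on its side so the AFM loads an edge beam laterally, and immerse it. Use a calibrated tipless lever with stiffness k_c within threefold of the anticipated wet stiffness. Take slow curves on the substrate and the beam's midpoint, then compute k = k_c/[(S − 1)cos²θ], where S is substrate slope over beam slope and θ is lever tilt. Once you have verified linearity across your deflections, midpoint force is k times deflection.

Evidence across designs is lacking, so check your own beams in warm medium at the first and last time points.

Theory offers no shortcut. Submerged beams can be three to eight times stiffer than tension-free models suggest, so avoid using those to derive or adjust k.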